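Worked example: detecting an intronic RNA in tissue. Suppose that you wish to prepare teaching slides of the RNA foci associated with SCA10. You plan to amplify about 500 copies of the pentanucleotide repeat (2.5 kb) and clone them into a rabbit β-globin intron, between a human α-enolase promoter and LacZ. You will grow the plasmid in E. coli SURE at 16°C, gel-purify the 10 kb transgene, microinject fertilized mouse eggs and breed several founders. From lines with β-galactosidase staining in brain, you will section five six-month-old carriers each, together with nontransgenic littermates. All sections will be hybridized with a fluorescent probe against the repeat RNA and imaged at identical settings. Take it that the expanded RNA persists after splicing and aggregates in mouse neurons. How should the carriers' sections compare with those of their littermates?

Let's start with what the microscope sees, which is bound probe plus anything naturally fluorescent. Six-month-old brain contains some lipofuscin, which can look punctate. However, it is cytoplasmic, glows in several channels and occurs equally in littermates, so we should be able to separate it from nuclear foci.

Could we be seeing the transgene DNA, which only carriers have? A tandem array would be a substantial target, but we have no denaturation step, so it should remain largely inaccessible. Without RNA aggregates, we would expect at most a spot or two at the integration site, mostly nascent transcript. An RNase-treated section would confirm that our signal is RNA.

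Could the repeat have been lost? β-galactosidase staining proves expression without proving repeat length. Still, SURE cells at 16°C limit contraction, and purifying the 10 kb band excludes large deletions. We would need severe shortening in several independent lines to lose the result, which is unlikely.

We should therefore see distinct, mainly nuclear fluorescent foci in carriers' neurons, possibly with some in the cytoplasm, in the regions that express LacZ. Their number and brightness will vary between lines. Littermates should show only diffuse background and some autofluorescent granules, making the pairs suitable teaching slides.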